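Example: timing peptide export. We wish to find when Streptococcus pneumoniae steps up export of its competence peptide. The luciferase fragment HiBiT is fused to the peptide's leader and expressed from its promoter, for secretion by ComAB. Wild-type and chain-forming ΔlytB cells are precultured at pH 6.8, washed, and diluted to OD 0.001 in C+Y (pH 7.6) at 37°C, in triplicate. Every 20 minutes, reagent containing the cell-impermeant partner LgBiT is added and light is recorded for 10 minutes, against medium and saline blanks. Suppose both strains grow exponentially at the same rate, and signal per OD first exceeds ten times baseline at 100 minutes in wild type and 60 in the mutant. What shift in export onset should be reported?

LgBiT cannot enter cells, so light reports HiBiT that has reached the outside. Could lysis have put it there? Pneumococcal autolysis occurs mainly in stationary phase, whereas these cultures are dilute and growing exponentially at equal rates. A small, steady fraction of lysing cells would contribute to the baseline per OD without raising it tenfold. Competence can trigger some killing of siblings, but that follows induction, so it would not create the earlier onset.

We therefore report that **export steps up about 40 minutes earlier in ΔlytB**, at 60 minutes against 100 in wild type. Sampling every 20 minutes limits the precision of that shift to roughly one interval either way.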